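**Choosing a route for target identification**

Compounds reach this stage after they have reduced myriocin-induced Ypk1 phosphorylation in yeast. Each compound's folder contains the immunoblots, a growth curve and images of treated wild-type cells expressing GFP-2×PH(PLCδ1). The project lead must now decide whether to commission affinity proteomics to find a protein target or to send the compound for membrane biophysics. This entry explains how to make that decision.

Reading an intact fluorescent rim as "lipid ruled out" can launch a search for a protein target that does not exist. A PIP2 binder can impair signaling without dislodging the reporter, probably because the reporter grips the lipid harder. Complete these steps first.

1. **Reduce the PIP2 pool moderately.** Introduce galactose-inducible myristoylated p110α into reporter cells, with kinase-dead p110α as the control. Scarcer lipid makes competition visible, whereas CAAX-anchored p110α overshoots. Avoid kanMX with aminoglycosides because of cross-resistance.

2. **Establish the working range.** Pregrow in raffinose and induce for five hours with 2% galactose. Adjust until labeling is intermediate. This matters most, since either extreme can hide an effect.

3. **Induce both strains with and without compound.** Size the experiment from a pilot in the active strain, scoring over 100 cells per condition in each of three or more repeats.

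4. **Compare the losses.** Subtract the treated percentage of labeled cells from the untreated percentage. A lipid binder should cost the active strain more.

5. **Log peripheral spots separately.** Phosphatidylserine probes can show them too, so they cannot identify the lipid involved.

6. **Test growth, which needs no reporter.** Plate dilutions on glucose and galactose at a tolerated dose. Look for extra inhibition with otherwise harmless soluble p110α versus kinase-dead, and with PLC1 overexpression versus vector. Judge within each medium, because carbon source can change toxicity. Check that calcofluor white lacks this interaction, which argues against wall stress.

7. **Review the blots.** Confirm that they measured T662 after two hours of 2 µM myriocin. They provide only indirect support, since either kind of target could explain them.

8. **Assign the route.** If the assays agree, prioritize membrane work and measure total PIP2 to separate binding from depletion. If imaging and growth remain negative, proteomics is reasonable. Keep that choice provisional, because experience with this procedure is limited to neomycin.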